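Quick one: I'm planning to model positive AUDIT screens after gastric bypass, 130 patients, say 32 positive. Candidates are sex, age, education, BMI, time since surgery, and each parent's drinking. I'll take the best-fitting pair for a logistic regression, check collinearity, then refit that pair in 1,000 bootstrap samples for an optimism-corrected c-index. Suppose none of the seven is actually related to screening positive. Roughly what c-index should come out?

With no real predictors, you'd expect an optimism-corrected c-index of about 0.50, since the correction is meant to remove whatever the model gained by fitting noise.

But the bootstrap only corrects for steps repeated inside it. You'd choose the best of 21 possible pairs using all 130 patients, then hold that pair fixed. Every resample comes from the data in which those two variables got lucky, so their chance association carries through and looks reproducible. You'd be correcting for estimating two coefficients while leaving the search largely uncorrected, and the collinearity check won't reveal that.

The effect is sizeable here. With 32 positives and 98 negatives, the c-index of one useless predictor has a standard error of about 0.06. The best two of seven will typically sit around 1.7 and 1.2 standard errors from chance, which together give an apparent c-index of roughly 0.62 to 0.64. Refitting that fixed pair will take off only about 0.02 to 0.03.

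To fix it, repeat the whole pair selection in each bootstrap sample, and evaluate each winning model in both its resample and the original data. That should bring the estimate much nearer 0.50, though some optimism can remain in a sample this small. Alternatively, prespecify the pair on clinical grounds.

As planned, expect **roughly 0.60**, give or take about 0.05, for a model whose true performance in new patients is 0.50.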